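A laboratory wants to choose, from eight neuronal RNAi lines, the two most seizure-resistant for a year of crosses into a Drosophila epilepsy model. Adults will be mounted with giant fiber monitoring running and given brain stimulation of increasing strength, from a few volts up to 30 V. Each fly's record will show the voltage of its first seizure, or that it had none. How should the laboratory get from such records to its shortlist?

The shortlist will favor lines with many flies that never seize, and every such fly will have sat through the whole lower ladder before meeting the strongest trains. Its threshold need not be high. Few flies with pan-neuronal AP-2µ knockdown seize when stimulation climbs from 5 to 30 V, although most do when it begins at 20 V. They look more resistant than controls only with the low start, so a line like this could win a year of crosses on misleading evidence.

The schedule probably accounts for the difference, although this is not established. A low start brings extra trains, a longer time mounted and more monitoring, any of which could matter. Other genotypes hardly differ between ladders, so no correction taken from a control can repair the ranking.

Begin by collecting fresh flies from every candidate line and its matched control. Randomly divide each into two groups and test them in the same sessions. Give the first group 5, 10, 15, 20, 25 and 30 V, and the second 20, 25 and 30 V. Leave five minutes between trains, use the same monitoring settings, and stop at a fly's first seizure.

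Next, divide the number seizing by 30 V by the number tested in each group. Compare the ladders within each line. This is the decisive step, since fixed thresholds would give matching fractions apart from sampling error. Tabulate first-seizure voltages separately, using only low-start responders.

Then compare each line with its control on each ladder. Where more flies seize with the high start, describe the result as dependent on the schedule, and do not enter the low-start non-responders in the ranking as thresholds above 30 V.

Finally, choose the lines for crossing from those that seize less often than their controls on both ladders.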